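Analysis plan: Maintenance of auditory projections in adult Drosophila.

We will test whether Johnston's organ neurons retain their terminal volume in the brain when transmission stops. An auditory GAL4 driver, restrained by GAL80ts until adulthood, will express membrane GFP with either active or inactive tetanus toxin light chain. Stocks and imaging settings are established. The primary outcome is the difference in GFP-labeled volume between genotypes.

Volumes will be analyzed only under the mildest induction that blocks transmission. Prolonged induction at 30°C, particularly in young adults, risks toxin injury that resembles a silencing effect and is absent from inactive controls. Animals will therefore remain at 17°C until about eight days after eclosion, followed by approximately four days at 27.5°C. Because this starting point rests on limited olfactory observations, we will first check downstream sound responses and examine coded images for beaded, broken or missing axons. Damage will prompt later, cooler or briefer induction, with the block reconfirmed.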